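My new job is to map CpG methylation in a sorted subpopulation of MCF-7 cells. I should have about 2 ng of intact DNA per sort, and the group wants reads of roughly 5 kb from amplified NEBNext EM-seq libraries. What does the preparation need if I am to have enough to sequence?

With DNA this long and this scarce, I need to change the denaturation. The usual 20% formamide at 85 °C would leave me with less library than about 67% at 80 °C. I'll take the oxidized DNA off the beads in 6.6 µL of elution buffer, add 13.4 µL of formamide, heat for 10 minutes at 80 °C and ice it immediately. APOBEC copes with that formamide once it is diluted to about 13%, so I'll skip any cleanup and build the 100 µL deamination in the same tube.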